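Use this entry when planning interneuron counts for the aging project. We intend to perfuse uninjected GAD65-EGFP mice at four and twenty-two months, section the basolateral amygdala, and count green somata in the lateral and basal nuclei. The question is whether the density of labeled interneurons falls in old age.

1. Treat green somata as candidates. In basolateral amygdala slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice, about a third carry the principal neuron marker CaMKII. The proportion remains unsettled for uncrossed, uninjected, perfused or aged animals, so start with a local check.
2. Co-stain sections from about three mice per age for CaMKII (Abcam ab52476, 1:250) and GABA or GAD67. Interneuron markers alone would leave any principal neurons looking like unclassified interneurons.
3. Confirm that neighboring principal neurons stain well at both ages, because poor staining would hide green ones too.
4. Score about 100 green cells per mouse, and calculate the fraction with CaMKII and no GABAergic marker for each age. A difference in this fraction could mimic or mask interneuron loss in a raw green count.
5. Classify by markers and ignore soma size, because both principal neurons and CCK basket cells are large.
6. Unless the label proves selective at both ages, co-stain the full series. List principal and unidentified cells separately, and compare ages using only green cells confirmed as GABAergic.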